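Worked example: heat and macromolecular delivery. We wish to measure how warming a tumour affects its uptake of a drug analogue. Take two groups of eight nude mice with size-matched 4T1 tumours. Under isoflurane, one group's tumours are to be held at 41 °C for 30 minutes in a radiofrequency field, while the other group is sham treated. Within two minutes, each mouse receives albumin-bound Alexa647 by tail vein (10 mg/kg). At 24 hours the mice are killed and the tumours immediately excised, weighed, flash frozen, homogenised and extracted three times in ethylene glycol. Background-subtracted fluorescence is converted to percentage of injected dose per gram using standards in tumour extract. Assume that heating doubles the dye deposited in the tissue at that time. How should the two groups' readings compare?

The fluorimeter responds to any Alexa647 that reaches the extract, whether it came from the interstitium, cells or blood. These mice are not perfused, so I first wonder how much is simply dye still in the vessels. Roughly, an excised tumour holds 0.02 to 0.04 mL of blood per gram, and labelled albumin at 24 hours might remain at 5 to 10% of the dose per mL. That contributes about 0.1 to 0.4% of the dose per gram, against perhaps 3 to 5% deposited in a leaky tumour.

Taking 4 deposited and 0.3 in the blood, a true doubling would read as 8.3 against 4.3, or about 1.9-fold. To pull that down to 1.5-fold, the blood signal would have to equal the entire sham deposit. That could happen minutes after injection, but is unlikely after a day of accumulation and clearance. If heating deposited nothing extra, I would see nearly equal readings, because acute vasodilation should have subsided, and even a lasting 50% rise in blood volume would add only a few percent.

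Next I ask whether the extraction could hide the difference. Standards made in tumour extract correct for effects of the matrix on fluorescence, though not for dye left in the pellet. Incomplete recovery would lower both absolute values, but it would distort the ratio only if the recovered fraction differed between groups. With size-matched tumours homogenised and extracted three times alike, I see little reason for mild warming a day earlier to do that. Tissue autofluorescence is also low in the far red and is subtracted.

I therefore expect the heated tumours to read about twice the sham tumours in percentage of injected dose per gram, with residual blood bringing the ratio only slightly below two.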